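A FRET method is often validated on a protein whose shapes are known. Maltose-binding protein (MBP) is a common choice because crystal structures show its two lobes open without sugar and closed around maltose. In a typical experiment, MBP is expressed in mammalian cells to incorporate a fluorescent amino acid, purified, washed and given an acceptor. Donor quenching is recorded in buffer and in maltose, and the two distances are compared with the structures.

The usual practice equates washed protein with open protein, but MBP with a wild-type pocket can leave mammalian cells already closed. It apparently carries a host ligand that survives washing and ion exchange. Maltose's micromolar affinity says nothing about how fast another ligand leaves. Both samples then read closed, and the "open" distance is wrong by the entire motion, often several ångströms.

Build the standard with the pocket-weakening mutation W340A. This raises the maltose Kd to about 280 µM, so use 10 mM maltose. Occupancy, [L]/(Kd + [L]), is then 97%, against 78% at 1 mM.

Label one pair across the cleft and another behind the hinge. In each state, measure donor fluorescence with and without acceptor, correcting with a construct lacking the acceptor site. Maltose should raise efficiency at the cleft and lower it behind the hinge. Assign the open structure only after a titration saturates at roughly the predicted change.

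The evidence for carryover is limited and the ligand is unidentified, so apply this test to your own preparation.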